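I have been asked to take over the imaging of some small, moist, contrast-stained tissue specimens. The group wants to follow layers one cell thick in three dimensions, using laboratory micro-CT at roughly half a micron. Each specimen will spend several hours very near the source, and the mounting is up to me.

I should wrap the sample tube in a few layers of reflective Mylar. Radiant heat arrives throughout such a scan and can blur and deform single-cell layers, which neither waiting beforehand nor realigning projections will fix. The film reflects that heat and passes most X-rays. Inside the tube I'll use cocoa butter, which gives an even background at this resolution despite its crystals. How much the film helps is uncertain, so I'll scan a spare with it, then without it, and compare the edges.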